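When several processes feed one signal, assigning it all to one of them makes that process look too large.

Acid release, for example, is used to estimate the glycolytic capacity of cells whose respiration is blocked. Some signal remains without any sugar, probably from overestimated acidification or another acid source, so counting everything can exaggerate capacity.

Likewise, surface sulfur is used to estimate thiol grafted onto an ultrathin film on gold. At high reagent concentrations, much of it is attached to the gold itself, and a damaged film can earn the best score.

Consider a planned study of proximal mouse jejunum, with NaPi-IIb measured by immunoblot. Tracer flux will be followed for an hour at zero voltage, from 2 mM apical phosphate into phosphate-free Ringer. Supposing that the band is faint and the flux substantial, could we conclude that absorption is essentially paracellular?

Again, one contributor would receive credit for a shared signal. Leakage between cells is the counterpart of true glycolysis or grafted sulfur, while transport through cells supplies the surplus. Ignoring it would overstate the paracellular share and could conceal the larger route.

A faint band cannot exclude this, and neither can saturation, because neither shows how carrier flux compares with diffusion. Mouse jejunum transports symmetrically at 70 mM but preferentially absorbs at 2 mM. Before concluding anything, swap the donor and receiver solutions, tracer included, in matched tissue. Equal fluxes support passive passage. An absorptive excess estimates active transport, and an absorptive flux more than twice the reverse indicates that active transport dominates.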